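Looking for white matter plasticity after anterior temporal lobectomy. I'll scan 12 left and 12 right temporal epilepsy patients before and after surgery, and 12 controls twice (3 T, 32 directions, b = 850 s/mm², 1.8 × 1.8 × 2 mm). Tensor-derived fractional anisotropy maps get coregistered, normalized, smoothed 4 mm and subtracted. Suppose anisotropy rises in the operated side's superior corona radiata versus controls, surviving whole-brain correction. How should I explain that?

Let's draw one voxel in the superior corona radiata. Projection fibres run vertically, crossed by callosal and association fibres. Anisotropy tells us how strongly one diffusion direction dominates, so those crossings hold it down.

Now suppose there is no plasticity at all. Surgery disconnects axons, and some crossing fibres degenerate. The surviving vertical bundle dominates more, and anisotropy rises. Modest loss can shift it by a few hundredths, about the size we might expect from remodelling. A single tensor cannot separate these, and whole-brain correction doesn't help.

We also have tissue settling towards the cavity, which could realign fibres or misregister the steep anisotropy gradients nearby. Unoperated controls experience neither, so we should inspect native images and deformation maps.

We should report a postoperative anisotropy increase, with selective loss of crossing fibres as a leading explanation and plasticity unproven. We can check whether tensor mode becomes more linear and fit two fibre populations, cautiously given 32 directions at b = 850. A weakening secondary population with an unchanged primary one favours degeneration. A plasticity claim needs evidence of gain in a specific bundle, ideally from higher-b, multishell data, linked to function.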